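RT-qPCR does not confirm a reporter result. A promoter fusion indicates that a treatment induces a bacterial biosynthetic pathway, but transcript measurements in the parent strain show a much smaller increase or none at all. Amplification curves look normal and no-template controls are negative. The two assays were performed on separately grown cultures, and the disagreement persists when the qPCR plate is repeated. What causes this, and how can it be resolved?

Most often, the two assays are sampling different things. A stable reporter accumulates for hours, whereas bacterial mRNA usually lasts minutes, so one harvest can miss the induction. Repeating the plate only rules out plate error. The causes, likeliest first, are these:

1. Timing or culture conditions differ. Split one culture into treated and untreated flasks, and sample into RNA stabilizer at about 0, 10, 30, 60 and 120 minutes, plus the original endpoint.
2. Normalization or DNA contamination hides the increase. Use two validated reference genes, check primer efficiencies, and run no-RT controls, since no-template controls cannot reveal genomic DNA. Repeat the DNase treatment if they fall within five cycles of the samples.
3. The fusion exaggerates the response. Treatment can alter plasmid copy number, background signal or dilution of the reporter by growth. Include promoterless and constitutive controls, or integrate a single copy.
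4. Regulation occurs after initiation. The fusion may omit an attenuator or report translation, so check its boundaries and compare early and late amplicons.
5. The qPCR target does not represent the pathway. Even co-transcribed genes can respond differently, possibly through internal promoters or unequal RNA decay. Assay each gene from the remaining cDNA, and report them individually if they disagree.

The quickest test is to measure reporter signal, reporter mRNA and native mRNA in the same three independent cultures. If both transcripts rise, suspect the original sampling or strain background. If only reporter mRNA rises, suspect the construct, attenuation or the choice of target gene. If neither rises, check normalization, then translation or signal artifacts. Before drawing conclusions about the whole pathway, check that its genes agree and measure its product directly.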